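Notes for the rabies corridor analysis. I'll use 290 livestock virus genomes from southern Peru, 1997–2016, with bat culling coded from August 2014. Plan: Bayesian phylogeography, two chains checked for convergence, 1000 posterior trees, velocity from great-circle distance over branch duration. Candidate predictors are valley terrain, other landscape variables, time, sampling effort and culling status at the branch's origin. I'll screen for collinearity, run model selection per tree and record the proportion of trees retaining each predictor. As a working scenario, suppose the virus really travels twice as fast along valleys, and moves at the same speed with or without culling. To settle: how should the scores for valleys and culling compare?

Valleys should score high and culling low. A doubling of speed is a difference of about 0.7 in natural log velocity, and 290 genomes give nearly 580 branches per tree. Branch velocities will be noisy, and great-circle distances will understate travel along winding valleys, but with a reasonable mix of terrain that effect should survive in most trees. Culling has no effect to contribute.

Could running selection 1000 times give culling a convincing score by chance? Selection by AIC admits a useless single predictor roughly one time in six, and BIC does so much less often. More trees mean more chance inclusions, but I am recording a proportion, so repetition doesn't inflate it. The trees also share the same sequences and locations, so a quirk of this dataset could recur across them, and the score needn't land at exactly one in six. To rival valleys, however, that quirk would have to be strong enough to survive nearly every change in topology, dates and ancestral locations. That would be an unusually unlucky dataset. Ordinary chance associations are marginal and drop in and out as the reconstruction changes.

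The valley signal is on a different scale. As a rough illustration, with a residual standard deviation of 1 in log velocity and a quarter of branches in valleys, the standard error would be about 0.1. The full effect would be about seven standard errors, and even half of it would comfortably clear the roughly 1.4 that AIC requires.

The straightforward expectation holds. Valleys should be retained in most or nearly all trees, with a consistently positive coefficient. Culling should be retained far less often, probably in a minority, with a small coefficient whose uncertainty spans zero.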